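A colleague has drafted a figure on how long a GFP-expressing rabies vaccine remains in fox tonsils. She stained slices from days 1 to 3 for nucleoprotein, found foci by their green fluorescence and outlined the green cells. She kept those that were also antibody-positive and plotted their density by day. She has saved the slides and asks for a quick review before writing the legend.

The figure needs a recount, because only green cells could enter it. That works on day 1, when both labels mark the same cells. Afterward nucleoprotein builds up and some brightly stained cells lack GFP, so her later points risk showing false clearance.

She should rescan using the antibody channel to find foci, count every nucleated cell with cytoplasmic nucleoprotein above control levels, and divide by all tissue volume searched. GFP should be annotated last. Comparing both counts day by day will reveal the undercount, whose size cannot be assumed.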